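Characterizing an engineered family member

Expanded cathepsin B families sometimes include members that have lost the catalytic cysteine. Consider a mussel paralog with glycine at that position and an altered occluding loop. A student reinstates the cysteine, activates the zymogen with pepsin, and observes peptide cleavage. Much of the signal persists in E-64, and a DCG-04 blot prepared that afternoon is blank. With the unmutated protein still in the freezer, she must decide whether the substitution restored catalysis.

Catalysis can return without normal ligand binding, so neither observation rules out rescue. The enzyme may also have consumed itself before labeling. Such behavior is thinly documented, and a timed gel series will show whether this protein disappears.

The decisive experiment uses the protein in the freezer. Activate parent and mutant side by side for a few minutes, stop with pepstatin, and measure initial rates without delay. Rescue means repeatable cleavage that grows with processing and enzyme dose, with none from the parent or pepsin alone. The parent counts as a control only if its mature band remains visible.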